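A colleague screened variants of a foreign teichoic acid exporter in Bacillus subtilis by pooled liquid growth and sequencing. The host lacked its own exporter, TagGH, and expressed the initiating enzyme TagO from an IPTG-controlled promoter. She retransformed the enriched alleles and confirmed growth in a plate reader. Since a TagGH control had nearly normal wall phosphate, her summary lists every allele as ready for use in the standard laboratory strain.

That conclusion is premature. Wall phosphate in a TagGH control cannot show how much harder native TagO expression will be on a weak exporter, and retransformation merely repeats the selection conditions. Much of her list, even most, could drop out.

She should leave tagO natively controlled and exchange each allele into the tagGH locus while an inducible tagGH copy sustains the cells. She should then compare viable counts and colony sizes with that copy on and off. Alleles qualify once growth and teichoic acid production also withstand its deletion.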